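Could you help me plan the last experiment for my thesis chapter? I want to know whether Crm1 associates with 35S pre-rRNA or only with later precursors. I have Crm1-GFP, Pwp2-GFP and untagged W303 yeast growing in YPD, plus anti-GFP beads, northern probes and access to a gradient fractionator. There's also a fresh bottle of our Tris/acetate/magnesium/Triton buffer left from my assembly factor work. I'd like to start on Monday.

Use a phosphate/NaCl buffer with EDTA, fluoride, vanadate and NP-40 for these pulldowns. Your existing buffer can reduce all Crm1-associated pre-rRNAs to background, making a real 35S association look absent.

1. Make up 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease inhibitors. Follow this in full, as a detergent swap may not be enough. You can omit GTP-locked Ran.
2. Give each growing culture 0.1 mg/ml cycloheximide and chill it for five minutes. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
3. Combine 250 µl of cleared lysate, holding 15 A260 units, with 500 µl of phosphate buffer containing RNase inhibitor and 0.3% NP-40 Alternative. This gives 0.2% detergent.
4. Incubate with 25 µl of anti-GFP beads at 4°C for two hours. Follow with four washes in phosphate buffer plus 0.2% NP-40.
5. Save one fifth of the beads for a bait western, and prepare RNA from four fifths.
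6. Probe for enrichment over untagged W303. Crm1 should give 35S, 27S, 20S and 25S. Pwp2 should give 35S and 23S without 20S, 27S or 25S, showing that binding remains selective.
7. Confirm the 90S association by purifying Pwp2 from the 80–90S fractions of a magnesium-containing sucrose gradient and blotting for Crm1. Use light fractions as your control.

If you capture Crm1 but miss its established pre-40S and pre-60S cargoes, draw no conclusion about 35S. Divide one lysate between the two full formulations, which is worthwhile anyway because the supporting evidence is sparse and qualitative. In your chapter, claim association only, since recovery in EDTA does not establish that the particles stayed whole.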